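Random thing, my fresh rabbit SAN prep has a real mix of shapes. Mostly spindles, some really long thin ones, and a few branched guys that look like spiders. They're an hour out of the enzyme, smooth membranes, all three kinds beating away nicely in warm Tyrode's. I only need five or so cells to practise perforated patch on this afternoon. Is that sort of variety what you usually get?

Yes, that's just what a good rabbit SAN prep looks like. Spindle, elongated spindle and spider cells are the three classic shapes, and smooth membranes with steady beating are what you want. For practice, go for medium spindles that are well stuck down, and aim at the widest part near the nucleus. The long ones and spiders are fine for action potentials, but harder to voltage clamp evenly.

I'd use amphotericin B at about 200 to 240 µg/mL. Make a 60 mg/mL stock in DMSO today, add 4 µL per mL of already filtered internal, and sonicate briefly. Keep it dark and remake the working solution every hour or two, as it loses potency. Nystatin at a similar concentration also works, while gramicidin is slower and mainly useful when you need to preserve intracellular chloride.

Let the cells settle for ten minutes, then perfuse gently at about 35 °C. With 2 to 4 megohm pipettes, dip the tip in plain internal for a few seconds before backfilling with the amphotericin solution. Approach promptly with very little positive pressure, because drug escaping from the tip spoils the seal. Once sealed, stop sucking and watch the capacitive transients grow with a small test pulse. Access usually falls below 20 to 30 megohms within 10 to 20 minutes, which is fine for current clamp. If nothing happens, shorten the dip or use a fresh mix.

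With no injected current, expect regular firing at roughly 3 Hz and a maximum diastolic potential near -60 mV. A sudden drop in access resistance usually means you've ruptured the patch, and the cell will soon turn leaky as amphotericin gets inside.

Keep the spare cells in the fridge, in KB if that's your storage solution, and take out a fresh drop every hour or so. They should comfortably last the afternoon.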